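Three scans at an intensity of 100 are what a common peak picker demands before it keeps an ion. On TripleTOF mass spectrometers, a metabolite's main ion usually qualifies, while the weaker relatives needed to establish its mass often don't. An absolute threshold can thus leave healthy-looking output with much of the information gone.

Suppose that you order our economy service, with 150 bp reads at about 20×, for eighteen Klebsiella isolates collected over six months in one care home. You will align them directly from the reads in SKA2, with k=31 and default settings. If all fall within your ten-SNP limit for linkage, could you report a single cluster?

This pipeline has an absolute threshold too, and it bears hardest on sparse data. Five copies of a k-mer correspond to the intensity requirement, and poorly covered SNP sites to the weaker ions. You would still get a tidy tree, but isolates twenty SNPs apart might appear eight apart.

Please hold that report. At 20×, SKA2's default minimum count can erase most real differences. Some threshold is needed against read errors, so run `ska cov`, including your shallowest samples, and choose one from the fit and the histogram's trough. Repeat `ska build` with that `--min-count`, typically 3, which should recover about nine SNPs in ten. Report the cluster only if it holds, stating both depth and threshold.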